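Dear colleague,

It is easy to cross a protein region off your list when a kinase fails to label it. You may be discarding a real target, because a smaller piece from inside that region can label well. Possibly the larger piece folds badly and buries the site.

It is just as easy to call a binding site in an enhancer indispensable when mutating it stops expression. Some such sites only keep a repressor in check, and expression resumes once the repressor's sites go too. Both mistakes blame a failure on something absent when the culprit is still present.

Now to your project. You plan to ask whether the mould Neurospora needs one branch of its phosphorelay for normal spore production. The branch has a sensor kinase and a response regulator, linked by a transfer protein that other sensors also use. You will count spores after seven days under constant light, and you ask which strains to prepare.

Your claim will cover several cooperating parts, and removing one can turn another into a hindrance. A kinase knockout keeps the regulator, which might act unchecked like that repressor. A regulator knockout keeps the kinase, which might send phosphate elsewhere. Either strain could resemble the overlong fragment, with its ability hidden, and you would wrongly announce that sporulation needs the branch.

I can only suspect this in a fungus. In bacteria, limited evidence shows that kinase and regulator mutants can share a defect while a mutant lacking both is normal. Complementation won't tell you, since it mends the partnership along with the function.

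So make the double knockout along with both singles, removing the entire coding regions. Spare the shared transfer protein, whose loss would affect other branches. Count all strains beside the wild type, and call the branch required only if the double sporulates poorly and recovers when both genes are restored at near-native levels.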